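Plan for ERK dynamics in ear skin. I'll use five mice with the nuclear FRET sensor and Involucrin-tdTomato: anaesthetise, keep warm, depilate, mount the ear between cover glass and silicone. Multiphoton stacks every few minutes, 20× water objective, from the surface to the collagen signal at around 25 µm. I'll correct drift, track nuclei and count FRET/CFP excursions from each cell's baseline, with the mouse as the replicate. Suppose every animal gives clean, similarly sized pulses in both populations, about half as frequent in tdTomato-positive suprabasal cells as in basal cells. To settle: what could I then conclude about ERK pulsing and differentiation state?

I picture a keratinocyte in this ear being exposed to depilatory, gently flattened, and then scanned repeatedly while the mouse lies anaesthetised. Irritation or pressure could provoke ERK activity, but the cell stays in its perfused tissue, and differentiation takes days, so its identity should hold. To create the whole difference, handling would have to stimulate basal cells selectively and similarly in all five mice. I would expect substantial injury to show as spreading waves or sustained activation, rather than only clean pulses. Handling may shift absolute rates, so I would depilate a day or more ahead.

I also wonder whether a basal nucleus simply looks different because it lies deeper. Scattering could alter its baseline ratio and noise, but the layers are only roughly 10 µm apart, and each cell is compared with itself. Optics would have to hide half the suprabasal pulses or invent half the basal ones. Clean, similarly sized pulses make either unlikely, and the less frequently pulsing cells have the shallower view.

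I would conclude that, in this preparation, involucrin-positive suprabasal keratinocytes pulse about half as often as basal cells, with similar amplitude. That links differentiation state to ERK pulse frequency in vivo, without establishing whether reduced pulsing causes differentiation or follows it or departure from the basal niche.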